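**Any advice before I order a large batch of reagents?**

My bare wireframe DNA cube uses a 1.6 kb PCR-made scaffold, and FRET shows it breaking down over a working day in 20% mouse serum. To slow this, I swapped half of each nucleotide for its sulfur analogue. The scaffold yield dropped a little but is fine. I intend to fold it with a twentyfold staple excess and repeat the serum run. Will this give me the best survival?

**Best answer:** Probably not. Drop to 15–20% α-thio-dNTP, for example 40 µM with 160 µM normal dNTP for every base. Expect roughly half the cubes to remain after ten hours, instead of a quarter without modification.

Your yield is misleading because the polymerase tolerates more substitution than assembly does. Folding is compromised by 35%, and at your 50% you should expect malformed, readily degraded cubes, even with twentyfold staples.

The best share is not firmly established across shapes, so check nearby levels against unmodified cubes by microscopy and serum FRET.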